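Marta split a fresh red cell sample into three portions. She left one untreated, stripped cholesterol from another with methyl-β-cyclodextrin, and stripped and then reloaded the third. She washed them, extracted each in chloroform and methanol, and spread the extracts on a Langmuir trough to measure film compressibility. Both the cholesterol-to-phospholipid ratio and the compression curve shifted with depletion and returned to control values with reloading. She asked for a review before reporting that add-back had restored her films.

Curves like these come from lipids that have been dissolved, mixed and spread afresh on water. At a given temperature and with the same spreading conditions, they depend on what the extract contains.

A cholesterol assay can give false reassurance when the property under test belongs to intact red cells, such as passage through a filter. Reloaded cells may hold a normal amount of cholesterol yet lack the cholesterol-enriched domains at their rim, so that kind of rescue needs live imaging too. Marta, however, dissolved every sample before measuring it. The solvent erased the membrane's arrangement in all three portions alike, and no difference in domain position could reach the trough.

Her usual check is therefore the right one. She should divide moles of cholesterol by moles of phospholipid for each extract, confirm that the reloaded value lies within the spread of untreated replicates without overshoot, and compare curves collected at the same temperature and compression speed. Since the ratios and curves agree, she can report the films as restored.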